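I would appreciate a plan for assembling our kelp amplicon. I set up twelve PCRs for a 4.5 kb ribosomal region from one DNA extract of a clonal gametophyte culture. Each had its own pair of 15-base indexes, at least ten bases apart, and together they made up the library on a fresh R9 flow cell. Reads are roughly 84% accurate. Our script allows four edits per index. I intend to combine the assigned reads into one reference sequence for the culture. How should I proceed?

Allowing four edits is a familiar way to recover noisy reads, at the price of sending some to the wrong index pair. When the pairs represent different specimens, that mixing can corrupt each consensus, and the remedy is two-edit matching with more sequencing.

Your twelve pairs all represent the same extract, however, and you are merging them. A read that moves from one bin to another ends up in the same assembly. Keep the script's setting and proceed normally.

1. Assign the reads, trim the indexes and primers, and combine the bins.
2. Remove low-quality reads and those far from 4.5 kb. Aim to retain at least 100 overall.
3. Cluster the reads or search them against references, and set aside anything that is not kelp. Broad primers can pick up other organisms in a culture regardless of index tolerance.
4. Make a draft, polish it, and inspect the alignment near indels, where remaining errors tend to lie.

You do not need to top up a weak reaction, because only the combined depth matters for your reference.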